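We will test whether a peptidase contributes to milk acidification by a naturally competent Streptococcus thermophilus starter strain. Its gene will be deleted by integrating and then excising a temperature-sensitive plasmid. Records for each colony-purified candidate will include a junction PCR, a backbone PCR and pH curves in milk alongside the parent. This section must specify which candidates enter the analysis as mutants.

The conventional rule would admit any clone with the right junction and no backbone. Neither result excludes a copy elsewhere in the genome, which, if expressed, could make the peptidase look irrelevant. Such retention can occur in naturally competent Bacillus subtilis, though the evidence is slight and the cause unknown. We will treat it as a possibility in our starter and screen for it.

As a first test, each candidate will undergo PCR with both primers within the deleted region, clear of sequence shared with paralogs. A run will be valid only if the parent amplifies, the no-template control is blank and an unrelated locus amplifies from the candidate.

Positive candidates will be restreaked and retested from new DNA, then excluded if still positive. If that excludes them all, we will sequence the amplicon and then the genome before interpreting any pH curve.

Only clones with the correct junction, no backbone and a valid negative result for the gene itself will be analyzed as mutants.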